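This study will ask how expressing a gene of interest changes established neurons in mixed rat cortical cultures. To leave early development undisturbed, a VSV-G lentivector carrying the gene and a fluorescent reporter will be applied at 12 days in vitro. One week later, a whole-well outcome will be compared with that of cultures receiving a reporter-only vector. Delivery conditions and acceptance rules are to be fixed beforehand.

A whole-well measurement mixes transduced and untransduced neurons, so incomplete delivery can conceal a real effect. Established neurons are harder to reach, most likely because hyaluronan-rich matrix covers them, and extra vector would leave that matrix in place. Hyaluronidase increases the fraction transduced at the same vector dose. We will decide on its use as follows.

1. Before starting, we will define the smallest useful transduction gain and the tolerance for change in our outcome.
2. Sister wells from independent preparations will receive the usual dose of reporter-only vector together with 0, 10 or 30 U/mL of freshly prepared bovine testicular hyaluronidase (Type I-S). These concentrations alone produce no detectable extra death. We will not exceed them, because 100 U/mL kills cells in younger cultures and 300 U/mL kills most cells.
3. The enzyme will remain for at least two days. This exposure works, though less time might suffice.
4. Cell death will be scored three days after addition, with treatment concealed from the scorer.
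5. At seven days, we will use a neuronal marker to count surviving neurons and calculate reporter-positive neurons divided by all neurons. The marker keeps glia out of the fraction, and the absolute count reveals losses that a percentage would hide. At a multiplicity of infection of 30, we expect roughly 20 additional percentage points from 30 U/mL.
6. On that same day, we will compare the study outcome across enzyme doses. Survival does not show that morphology and physiology are intact, and their preservation has yet to be demonstrated.

Differences will be calculated within each preparation, with preparations as the replicates. The lowest concentration that delivers a useful gain without neuron loss or a shifted outcome will be used in both arms of the main experiment. If neither qualifies, both arms will receive vector alone.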